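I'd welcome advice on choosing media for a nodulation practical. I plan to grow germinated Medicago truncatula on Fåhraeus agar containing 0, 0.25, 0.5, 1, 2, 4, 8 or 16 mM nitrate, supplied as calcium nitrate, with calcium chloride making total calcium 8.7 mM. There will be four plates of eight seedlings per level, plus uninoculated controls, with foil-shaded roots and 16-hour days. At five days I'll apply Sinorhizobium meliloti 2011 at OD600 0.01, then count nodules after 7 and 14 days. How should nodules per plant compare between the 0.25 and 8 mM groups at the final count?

Your two levels sit on either side of the range where nitrate usually begins to suppress Medicago nodulation. At 0.25 mM, seedlings remain short of nitrogen and receptive to rhizobia. At 8 mM, five days of exposure before inoculation gives nitrate signalling ample time to restrict infection, nodule initiation and subsequent growth.

The media could also change root growth and vigour, and hence the number of sites available for infection. To reverse the comparison, though, the 8 mM plants would need enough extra susceptible root to outweigh strong inhibition. Five-day seedlings still draw heavily on seed reserves, so their size differences at inoculation should be modest. Nor is 8 mM normally toxic, and those plants will probably finish greener, making poor health an unlikely explanation for fewer nodules. Marking the root tips at inoculation and recording root length would let the students check this.

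Balancing calcium does leave a chloride gradient, from about 17 mM at 0.25 mM nitrate to about 9 mM at 8 mM nitrate. Salt can inhibit nodulation, but this difference is small beside the several tens of millimolar generally needed for marked stress. It might trim the low-nitrate count slightly, but it is unlikely to hide the nitrate effect.

At 14 days after inoculation, I expect clearly more nodules per plant at 0.25 mM. As a rough guide, you might see three to eight per plant, with some turning pink, against none to two at 8 mM, mostly small and white. Absolute counts will depend on genotype and plate conditions, and the uninoculated plants should have none. Those two media should make a good contrast for the practical. Have the students score pink nodules separately from white ones, since the difference in mature nodules may be clearer than the difference in totals.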